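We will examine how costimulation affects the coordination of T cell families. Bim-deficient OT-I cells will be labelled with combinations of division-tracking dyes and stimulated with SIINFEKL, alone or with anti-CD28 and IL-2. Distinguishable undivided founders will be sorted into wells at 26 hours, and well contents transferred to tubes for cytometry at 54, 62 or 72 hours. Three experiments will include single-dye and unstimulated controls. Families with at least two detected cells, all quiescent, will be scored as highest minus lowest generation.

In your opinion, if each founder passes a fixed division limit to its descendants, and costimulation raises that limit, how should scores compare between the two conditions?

Your score measures spread within a family, so the height of the limit drops out. Four cells in generation two and sixteen in generation four both score zero.

I did consider whether transfer losses could make discordant families look uniform. Take a family with two cells in generation two and four in generation three. At an illustrative 70% recovery, you would miss both early cells about 9% of the time and all four later cells about 1% of the time. Even at 50% recovery, roughly seven in ten such families would still reveal their spread. Independent stopping would look consistently uniform only with very poor or strongly generation-selective recovery. You can gauge recovery because a uniform family in generation n should contain 2ⁿ cells. Under your hypothesis, loss cannot change a true zero anyway.

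Time is the tighter constraint. With a first division at roughly 30 to 40 hours and later cycles of roughly 8 to 10 hours, there is room for about four to six divisions by 72 hours, and cells then need time to shrink. Some families given anti-CD28 and IL-2 will still be cycling and be excluded, while the dye peaks of the most divided will be harder to resolve. This favours lower-limit families and may add an occasional one-generation error, but it won't create broad spreads. Report the proportion scored in each condition, since your conclusion applies to families that have finished.

I would expect scores at or near zero in both conditions, with occasional ones and no substantial increase with costimulation. Costimulated families should stop in later generations and be larger, while remaining about as uniform internally as those given peptide alone.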